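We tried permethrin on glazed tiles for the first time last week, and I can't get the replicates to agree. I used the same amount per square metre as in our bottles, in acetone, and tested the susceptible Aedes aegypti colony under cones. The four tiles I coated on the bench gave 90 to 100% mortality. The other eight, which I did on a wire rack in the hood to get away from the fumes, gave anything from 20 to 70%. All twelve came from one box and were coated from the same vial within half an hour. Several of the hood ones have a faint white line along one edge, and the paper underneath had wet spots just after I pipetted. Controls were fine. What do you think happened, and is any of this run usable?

Most likely the solution ran off the hood tiles because the rack wasn't level. Acetone slides readily over glaze, the wet spots show that some of the dose reached the paper, and the white line is probably permethrin that pooled and dried at the low edge, outside the cone. Hood airflow may have helped push it there.

Exclude all eight hood tiles, including the better ones, because their doses are unknown. The four bench tiles are usable as a preliminary result, showing that this dose kills 90 to 100% when it stays in place. Repeat that on another day before relying on it.

Keep working in the hood, but put fresh tiles on a solid tray checked with a spirit level in both directions, away from the strongest draught. Rehearse with plain acetone over clean paper. If it drifts the same way on a level tray, shield it from the airflow. If it spills over several edges, use a smaller volume at higher concentration, or apply it in portions, drying between them.

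Pipette in a spiral from the centre within a marked circle slightly wider than the cone, calculating the dose for that area, and let the tiles dry before moving them. Keep the paper underneath and reject any tile that leaves a spot.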